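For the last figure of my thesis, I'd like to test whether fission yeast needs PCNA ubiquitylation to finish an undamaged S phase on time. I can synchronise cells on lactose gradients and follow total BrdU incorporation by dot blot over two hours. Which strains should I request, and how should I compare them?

Most people would request wild type and pcn1-K164R, but that pair exaggerates the requirement. K164R slows overall replication, whereas deleting the ubiquitin ligase Rad18 causes a late-region lag that bulk BrdU misses. Published results are mixed across labs, so check for yourself with matched wild type, K164R, rad18Δ and the double mutant. Use independent cultures, and time entry apart from progression. Claim for Rad18-dependent PCNA ubiquitylation only the delay both single mutants show, and only when the double is no slower than K164R. Request all four, and centre the figure on rad18Δ.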